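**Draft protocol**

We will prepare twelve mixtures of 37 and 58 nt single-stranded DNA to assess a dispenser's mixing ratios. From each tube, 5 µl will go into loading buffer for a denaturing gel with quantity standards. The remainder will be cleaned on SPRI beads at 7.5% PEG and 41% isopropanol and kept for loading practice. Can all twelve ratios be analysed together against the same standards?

**Comments**

A cleanup in a protocol that measures proportions gives me pause, since whatever it retains poorly will seem rare. Zinc-induced bundles of the protein vimentin nearly vanish from electron microscope grids, probably through poor attachment or washing. These beads are selective too, keeping about 11% of a 37-mer against 80% of a 58-mer.

To bias a measurement, though, the loss must come before it. Your gel samples never meet the beads, so nothing has been discarded from them. Proceed as drafted.

1. Run all twelve aliquots with the standards.
2. Convert band intensities to molar amounts.
3. Compare each ratio with the dispenser setting, without any recovery correction.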